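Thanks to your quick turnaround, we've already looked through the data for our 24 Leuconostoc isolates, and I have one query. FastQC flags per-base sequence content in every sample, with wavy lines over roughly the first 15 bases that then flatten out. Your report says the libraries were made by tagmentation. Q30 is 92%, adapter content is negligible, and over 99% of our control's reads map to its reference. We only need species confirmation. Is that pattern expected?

Yes, that pattern is expected for tagmentation libraries, and your data are fine for species confirmation. The transposase that fragments the DNA and adds the adapters has a mild preference for certain sequences. Because each read begins at an insertion site, that preference shows up as uneven base composition over roughly the first 15 positions. FastQC assumes random fragmentation, so it routinely flags these libraries.

Those bases are real sequence from your isolates, so there is no need to trim them or repeat any sequencing. Clipping them would improve the plot but only throw away good data. Seeing the same pattern in all 24 samples fits a shared library method, and your Q30, negligible adapter content and control mapping all point to a good run. Where the lines flatten, A and T should sit above G and C, which is also normal because Leuconostoc genomes are only around 36 to 44% GC.

For the identification, assemble each isolate with SPAdes or Shovill, then compare the assemblies with Leuconostoc type strain genomes using FastANI or skani. About 30-fold coverage is ample, and you should expect assemblies of roughly 1.6 to 2.3 Mb. An average nucleotide identity (ANI) above about 95 to 96%, with most of the genome aligned, supports a species assignment. Use type strains because some public genomes are mislabelled, and rely on ANI over 16S, which separates close relatives such as L. mesenteroides and L. pseudomesenteroides poorly.

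If an isolate falls near the threshold or matches two species similarly, upload its assembly to the free TYGS web server, which compares it with type strains by digital DNA-DNA hybridisation, using 70% as the species boundary. That is also a convenient route for the whole set if you would rather avoid running the comparisons yourself.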